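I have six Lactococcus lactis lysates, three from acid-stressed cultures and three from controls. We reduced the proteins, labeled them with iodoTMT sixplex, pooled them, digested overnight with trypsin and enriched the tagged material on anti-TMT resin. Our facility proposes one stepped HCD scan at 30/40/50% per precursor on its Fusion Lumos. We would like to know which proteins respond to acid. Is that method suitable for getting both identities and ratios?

Go ahead with the facility's single stepped HCD scan. Reporter release becomes a serious obstacle when iodoTMT-labeled proteins are fragmented intact, since they need far more energy to yield reporters than to yield useful sequence ions. That situation calls for separate identification and quantification scans. Your trypsin step means the precursors are peptides, which normally give both kinds of ion in one stepped spectrum. An extra scan at 80% would mostly just slow the cycle. Search the data as usual, apply your routine reporter signal and co-isolation filters, and summarize the peptide ratios by protein.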